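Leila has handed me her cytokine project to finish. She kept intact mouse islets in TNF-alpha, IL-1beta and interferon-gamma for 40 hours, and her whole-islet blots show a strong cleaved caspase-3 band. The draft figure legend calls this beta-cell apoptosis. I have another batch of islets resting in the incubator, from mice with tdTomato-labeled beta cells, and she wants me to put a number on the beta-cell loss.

If I simply quantified that band, I would be charging beta cells with deaths from across the islet. This mix can kill roughly half of islet cells in that time, including non-beta cells. Even streptozotocin, with its GLUT2 entry route, can go from selective near 1 mM to killing almost everything at 1.5 mM over 16 hours. I need to measure selectivity at our actual dose.

I will run vehicle, her mix and two dilutions, with 70–100 islets each. At harvest I will keep the medium, since dead cells shed into it, and pool it with the trypsinized islets. With debris excluded and a viability dye that outshines beta-cell autofluorescence, I can count live red, live non-red and dead cells. Dying cells lose tdTomato, so the dead stay unassigned.

Each type's survival is its live share of all cells, dead included, divided by that share in vehicle. Beads will check for equal recovery. I will write "selective" only if beta survival falls while non-beta survival holds near one. Otherwise, I will report both losses.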